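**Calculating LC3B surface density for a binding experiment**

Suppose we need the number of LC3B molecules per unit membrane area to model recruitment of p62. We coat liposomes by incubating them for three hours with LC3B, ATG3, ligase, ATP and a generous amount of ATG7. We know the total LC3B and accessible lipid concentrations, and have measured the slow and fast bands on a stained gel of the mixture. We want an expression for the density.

The telling detail is that the gel sampled the entire mixture, including everything ATG7 and ATP produced in solution. LC3B occupies three relevant pools: unmodified (U), AMPylated (A) and lipidated (L). When A co-migrates with L, the apparent conversion is

(A + L) / (U + A + L).

Any density derived from it is inflated by a factor of 1 + A/L. That ratio has no established general value, and two bands cannot determine three unknowns.

Solubility supplies the missing measurement. Centrifuge a fresh, detergent-free reaction at about 180,000 × g for 30 minutes, so that L sediments while A stays dissolved. With equal proportions of both fractions loaded, the fast pellet band measures L alone, giving

f = fast pellet band / all LC3B bands in both fractions.

It follows that

density = f × [total LC3B] / ([outer-leaflet lipid] × area per lipid).

This assumes efficient liposome recovery, which a lipid tracer can verify, and negligible A in the pellet. Test the latter by withholding ATG3, which sets L to zero while preserving A. Withholding ATP sets both to zero and cannot distinguish them.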